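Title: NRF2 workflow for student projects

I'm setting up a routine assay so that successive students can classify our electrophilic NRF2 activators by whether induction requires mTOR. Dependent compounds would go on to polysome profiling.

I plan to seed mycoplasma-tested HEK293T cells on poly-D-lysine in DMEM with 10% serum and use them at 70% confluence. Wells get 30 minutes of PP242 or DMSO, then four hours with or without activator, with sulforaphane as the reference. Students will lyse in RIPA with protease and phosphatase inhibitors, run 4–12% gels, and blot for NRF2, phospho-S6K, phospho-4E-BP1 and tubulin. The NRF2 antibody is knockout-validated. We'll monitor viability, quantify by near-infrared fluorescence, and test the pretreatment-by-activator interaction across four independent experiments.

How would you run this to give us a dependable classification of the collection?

I start from how an electrophile raises NRF2. It disables KEAP1-mediated degradation, allowing newly made protein to accumulate. Because resting NRF2 is scarce and turns over within tens of minutes, nearly all the signal at four hours depends on translation during treatment. PP242 inhibits mTOR, activates 4E-BP1 and reduces cap-dependent translation broadly. It could therefore blunt induction by any stabiliser, even one that never engages mTOR signalling. That would produce a reproducible interaction and could send much of the collection to polysome profiling for an uninformative reason.

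Would the existing controls catch this? Tubulin is long-lived, so it would look steady despite reduced synthesis, and viability could remain normal. Sulforaphane is itself an electrophile with several targets, so it cannot show what stabilisation alone would do. The phospho-S6K and phospho-4E-BP1 blots confirm that mTOR was inhibited, but not that this explains the NRF2 change. That matters because PP242 also inhibits other kinases at commonly used concentrations, including PKC isoforms, which can influence NRF2.

Other worries seem less serious. NRF2 migrates anomalously and attracts misleading bands, but the antibody is knockout-validated. Thirty minutes should suffice for an ATP-competitive inhibitor, and the phosphoprotein blots will verify suppression. Poly-D-lysine and fixed confluence should limit cell loss and variation between students.

I would keep the workflow with two additions. First, I would include a non-electrophilic KEAP1–NRF2 binding inhibitor, such as KI696, with and without PP242 in every experiment, at a dose giving comparable induction. This shows how much suppression to expect from stabilisation alone, and I would advance only compounds that lose a clearly greater proportion of their induction. Second, I would require those hits to reproduce with a structurally distinct mTOR inhibitor, such as AZD8055, against the same benchmark. I am fairly confident that the unmodified assay risks mistaking a general need for protein synthesis for compound-specific mTOR dependence, although I cannot predict how large that effect will be.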